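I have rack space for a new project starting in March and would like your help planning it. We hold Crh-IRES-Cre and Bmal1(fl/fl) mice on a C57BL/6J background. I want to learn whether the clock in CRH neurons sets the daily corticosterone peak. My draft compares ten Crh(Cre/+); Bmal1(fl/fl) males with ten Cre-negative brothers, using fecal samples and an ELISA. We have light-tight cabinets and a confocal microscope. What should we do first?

Change the experimental genotype to Crh(Cre/Cre); Bmal1(fl/fl). One Cre copy can leave BMAL1 in paraventricular CRH neurons, giving normal rhythms that would wrongly suggest their clock is dispensable.

1. Cross your two lines, then cross double heterozygotes to Bmal1(fl/fl). Intercross the Crh(Cre/+); Bmal1(fl/fl) offspring. A quarter of the pups will be knockouts, and their littermates are controls. Genotype both wild-type and knock-in Crh alleles.
2. Raise Crh(Cre/Cre); Bmal1(+/+) mice to test for effects of the insertion. Abandon homozygosity if they are abnormal.
3. Before expanding, co-stain CRH and BMAL1 in floxed mice with one and two copies, giving intraventricular colchicine 24 hours before perfusion. The evidence is thin and labs' results are mixed, so confirm selective loss yourself.
4. After a week of habituation and a day of darkness, collect feces every four hours for three dark days.
5. For each mouse and day, divide mean corticosterone at circadian times 10–18 by that at 22–6. Test peak clustering with a Rayleigh test.

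Expect roughly halved amplitude and scattered peaks. Attributing this specifically to the paraventricular nucleus will require local manipulation.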